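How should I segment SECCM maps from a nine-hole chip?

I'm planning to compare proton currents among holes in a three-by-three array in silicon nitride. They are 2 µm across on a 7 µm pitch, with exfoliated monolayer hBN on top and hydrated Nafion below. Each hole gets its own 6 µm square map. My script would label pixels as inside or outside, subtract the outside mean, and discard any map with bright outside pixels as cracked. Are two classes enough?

You need more classes, because the outside is not uniformly blocking. Some wrinkles in monolayer hBN carry proton current from a hole across the nitride, sometimes into another hole's map. Your script would count faint ones as background and throw away sound maps for showing bright ones. The main repair is to trace wrinkles across the array before classifying anything.

1. Obtain topography of all nine holes and the space between them. AFM after Nafion coating is one way. An image cropped to a single map could hide the connection you need to see.

2. Build the current maps from settled readings, such as the closing 100 ms of each 500 ms landing. Verify that uncovered Nafion gives much greater current than covered Nafion. For a negative control, use four-layer hBN, which gives nothing detectable even over a hole.

3. Register each map to the topography. Draw masks over every wrinkle and rim, widened to allow for droplet size and alignment error.

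4. Flag outside pixels above the noise. For each, see whether it lies on a wrinkle, and follow that wrinkle beyond the frame to see whether it reaches any of the nine holes.

5. Put connected activity in a class of its own. Report it as current along supported wrinkles, with no mechanism assigned, since it does not by itself show permeation through intact crystal under the tip.

6. Send unconnected activity for a leakage or damage check.

7. Calculate the blank from flat supported pixels outside the masks and any suspect spots, and subtract it from the hole pixels.

8. Retain the hotspots over the holes. Active rims are expected, and wrinkles there give roughly five times the current of featureless crystal, which also conducts.

Finally, delete the automatic discard rule. Hold back maps flagged in step 6 for inspection, and keep those with only hole-connected wrinkle activity in your comparison.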